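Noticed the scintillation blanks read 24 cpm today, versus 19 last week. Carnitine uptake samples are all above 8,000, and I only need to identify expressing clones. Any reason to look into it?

No, carry on picking your clones. With one-minute counts, a blank of about 20 cpm has a standard deviation of 4 to 5 cpm, so 19 and 24 are ordinary counting variation. Even a real increase of 5 cpm would be less than 0.1% of your lowest sample.

The comparison that matters is with parental or empty-vector cells, since many lines take up carnitine on their own. Rank the clones by uptake over that control, allowing for protein or cell number, and freeze an early vial of the best few.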